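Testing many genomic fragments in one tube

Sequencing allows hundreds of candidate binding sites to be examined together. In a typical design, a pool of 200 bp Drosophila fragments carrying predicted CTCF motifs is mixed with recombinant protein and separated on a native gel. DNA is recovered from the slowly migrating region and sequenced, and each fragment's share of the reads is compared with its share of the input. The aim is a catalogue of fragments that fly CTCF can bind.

The customary reagent is the eleven-zinc-finger domain, but it can fail to retard genuine sites that the entire protein binds. Those fragments run with the free DNA and are discarded, and deeper sequencing cannot restore them.

The selection should therefore use full-length GST-CTCF, which E. coli can supply in active form. Check that the roughly 120 kDa fusion is undegraded, and address any breakdown first by inducing in cooler conditions. Spike the pool with a known site and an unrelated fragment. Set up several protein amounts around 0.2 µg, plus a GST-only selection, and resolve the large complexes on a chilled 3.5% gel.

Before declaring a fragment negative, test it individually across a full-length titration that shifts the known site. Absence from a fingers-only selection settles nothing. The size of the loss is not established, but it can be assessed by selecting with both constructs at equal molarity, converting nanograms to picomoles by dividing by the mass in kDa.

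The finished catalogue lists sites that can be bound. Whether they are occupied in chromatin must be measured separately.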